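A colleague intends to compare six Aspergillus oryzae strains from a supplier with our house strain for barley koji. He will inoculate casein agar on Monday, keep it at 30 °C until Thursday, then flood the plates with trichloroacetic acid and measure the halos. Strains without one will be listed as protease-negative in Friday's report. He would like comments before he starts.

The main change I would make is to Thursday. By then A. oryzae may have grown across the area it has cleared, so useful strains could be listed as poor or negative. Adding acid also ends the assay, leaving no chance of a later look.

He should instead mark the colony boundaries that day and put all the plates, including the house strain, at 4 °C until the following Thursday. He can then flood with 0.4 M trichloroacetic acid and measure both colonies and halos. This costs a week and is a serviceable way to obtain readable zones. Whether a shorter stay in the cold, or simply looking sooner, would match it remains unresolved.

I would also add Czapek-Dox plates in which 1% skim milk replaces the sodium nitrate, run on the same schedule and read without acid. They can reveal a weak producer that leaves no mark on casein, although even they can miss one. He should postpone the report and check culture supernatants before rejecting any strain as negative.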